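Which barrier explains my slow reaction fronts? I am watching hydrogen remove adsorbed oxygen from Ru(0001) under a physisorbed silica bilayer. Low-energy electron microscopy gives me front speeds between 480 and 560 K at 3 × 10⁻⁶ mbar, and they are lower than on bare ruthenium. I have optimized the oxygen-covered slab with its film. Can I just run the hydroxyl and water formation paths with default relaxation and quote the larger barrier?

That would assume the silica slides freely to accommodate every intermediate. You don't know that it does, and its alignment over the metal can be worth around 0.7 eV in one barrier. Don't freeze it either, as it needs room to lift.

Starting from your slab, run everything twice, once with the silica entirely free and once with only its x and y coordinates locked. Let adsorbates and upper ruthenium layers relax, and keep separate energy tables, including one for bare metal.

Your nudged elastic bands should cover hydrogen entering and water leaving through both silica layers. Use low oxygen coverage for hydrogen dissociation and intermediate coverage for making water.

Feed each table into its own front model through k = (k_BT/h) exp(−ΔG‡/k_BT), including site area and pressure factors. Then scale forward and reverse constants in pairs and see whether the speed responds. At your pressure, hydrogen entry may control it even if the water barriers disagree badly. Compare both predictions with your speeds, rely on their common conclusions, and quote ranges otherwise.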